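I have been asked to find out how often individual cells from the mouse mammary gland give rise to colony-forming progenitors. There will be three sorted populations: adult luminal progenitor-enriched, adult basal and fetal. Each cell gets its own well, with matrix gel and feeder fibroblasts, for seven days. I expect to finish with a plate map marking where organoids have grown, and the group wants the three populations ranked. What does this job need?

My map will tell me where something is visible, whereas the ranking concerns where colony-forming cells are present. For adult CD61+ luminal cells, I should expect to see only about half the wells that contain them. I will lose few basal wells and almost no fetal ones, so luminal cells will fall below basal even though their frequencies are similar.

Perhaps the clones are tiny, or perhaps the cells are scattered or undivided. I don't need to settle that. Extra plates would repeat the undercount either way.

So I need pilot wells from all three populations, since agreement for one tells me nothing about the others. I'll score them by eye, harvest each one whether or not I see anything, replate with irradiated fibroblasts in adherent culture, and count colonies after 6–7 days. Then I'll compare the scores well by well.

Colony-forming cells per positive clone get their own table, with medians and distributions. If the blank-looking wells shift the comparison, I'll rank by the fraction of all assayed wells that produce colonies on replating.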